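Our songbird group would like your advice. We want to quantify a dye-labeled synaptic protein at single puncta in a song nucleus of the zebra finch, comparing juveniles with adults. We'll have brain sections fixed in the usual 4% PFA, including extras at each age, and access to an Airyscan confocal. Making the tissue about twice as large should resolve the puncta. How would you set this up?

Fixed brain does not always need softening to expand twofold. Lightly anchored mouse sections in a high-acrylamide, low-acrylate gel reach that size in pure water with no visible cracks. Copying a standard protease or hot SDS protocol could therefore add a treatment you have no use for.

The observation comes from mouse, so you must test finch yourself. Labs also differ in what they find: in a recipe with more anchor, acrylate and crosslinker, unsoftened mouse brain typically cracks or deforms in water. The difference is unexplained, so follow all of these conditions together.

Begin by taking stacks of one extra section per age, noting landmarks such as vessel branches in and around the nucleus. Anchor both in 0.033 mg/ml acryloyl-X in PBS for an hour. Make up PBS with acrylamide at 2.7 M, sodium acrylate at 0.2 M, bis-acrylamide at 0.2 mg/ml, APS and TEMED at 2 mg/ml each, and 4-hydroxy-TEMPO at 20 µg/ml, and shake the sections in it on ice for 30 minutes. Polymerize in chambers at 37°C for an hour. Cut away excess gel and wash three times in pure water, allowing an hour per wash.

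Lay each gel in a glass-bottom well and flatten it with a coverslip secured by silicone grease. Should it slide, use wells precoated with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo. Take Airyscan stacks with a 40×/1.2 water lens and 57 × 57 × 230 nm voxels.

Then search for cracks and remeasure the landmarks. Expect about eightfold dye dilution, and assess loss only from background-subtracted signal summed through the same tissue volume. If puncta are too faint, revisit labeling and imaging.

If either section is damaged or distorted, keep the others back, review recipe, fixation and thickness, and pilot any adjustment. If both are intact, evenly about doubled and bright enough, run the age comparison without softening.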